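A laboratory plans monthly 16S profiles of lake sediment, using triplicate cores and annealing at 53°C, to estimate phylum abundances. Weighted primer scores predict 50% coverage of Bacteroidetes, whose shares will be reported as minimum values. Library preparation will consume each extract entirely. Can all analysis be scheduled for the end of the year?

The schedule leaves only a copied version of each mixture. Copying favours some members, and not always the expected ones: primers made for the reptile parasite Hepatozoon preferentially amplify its relatives in mixed infections. Here Bacteroidetes might outcopy their neighbours, making the supposed minima too high, with no DNA left for checking.

In soil, a phylum predicted to be poorly covered can be overrepresented, so coverage does not establish the direction of bias. In sediment this is a suspicion to test in the first month. Save part of every extract, quantify Bacteroidetes and total bacteria by qPCR, and look for read shares above or below the qPCR share beyond replicate variation. Before committing to the primers, compare weighted scores with plain mismatch counts, which may predict sequencing better.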